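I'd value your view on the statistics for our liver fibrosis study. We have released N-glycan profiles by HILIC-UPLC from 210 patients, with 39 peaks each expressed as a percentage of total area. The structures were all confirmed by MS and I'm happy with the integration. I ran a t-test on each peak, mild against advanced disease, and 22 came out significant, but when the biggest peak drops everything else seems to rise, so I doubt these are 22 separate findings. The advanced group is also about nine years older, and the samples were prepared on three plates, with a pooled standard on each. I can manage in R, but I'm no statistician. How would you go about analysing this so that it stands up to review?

I'd log-ratio transform the peaks, then fit one regression per peak, adjusting for age and plate. Your suspicion is right: percentages must sum to 100, so one real fall can produce many apparent rises.

- Start by tabulating disease group against plate. Adjustment handles moderate imbalance, but if the groups were largely on separate plates, you'll need to rerun a randomised subset.
- Replace any zeros (zCompositions does this), then take the centred log-ratio (CLR): with patients in rows, use clr <- log(x) - rowMeans(log(x)).
- Plot a PCA coloured by plate and group, including the pools, and report the pools' CV for each peak. With only one pool per plate, use them as a check rather than for correction.
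- Fit lm(peak ~ group + age + sex + factor(plate)) to each transformed peak, adding BMI and aetiology if available. Age alters galactosylation, so nine years could explain some hits. Check the residual plots.
- Correct the 39 p-values with p.adjust(p, "BH"), and report all effects with 95% confidence intervals, ideally as a forest plot.
- For one overall test, use vegan's adonis2 on Euclidean distances of the CLR values, with the same covariates and by = "margin".

CLR effects are still relative to the average peak, and related glycans move together, so don't count the hits as independent findings. For the biological story, define a handful of traits from your structures, such as galactosylation, bisection, branching and fucosylation, as log-ratios (bisected over non-bisected, for example), and fit the same model. Fix that list before running it.

Reviewers will press on age, so show that the results hold with a spline for age and in an age-matched subset. If this is whole serum or plasma, also try adjusting for IgG concentration, which rises in advanced disease and shifts the profile.

Should you want to claim a diagnostic marker, use penalised logistic regression with nested cross-validation, and show that it adds something to FIB-4.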